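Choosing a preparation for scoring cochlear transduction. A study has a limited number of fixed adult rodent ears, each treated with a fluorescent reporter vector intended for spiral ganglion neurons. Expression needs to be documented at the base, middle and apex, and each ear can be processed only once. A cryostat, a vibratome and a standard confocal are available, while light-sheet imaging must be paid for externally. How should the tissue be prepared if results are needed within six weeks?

I would use thick vibratome sections imaged on the confocal, allowing about three weeks. Some vectors, such as PHP.S with hSyn in gerbils, also label inner hair cells, so score these alongside the neurons.

1. Decalcify in 10% EDTA at pH 7.4 with agitation until the bone is pliable, usually two to four days for mice and a week or more for rats or gerbils.
2. Cut 220 µm sections perpendicular to the modiolus, choosing one per turn containing the hair cell row and its neurons.
3. Block, permeabilise and stain for the reporter, a neuronal marker such as TuJ1, and myosin VIIa for hair cells, with DAPI. Allow 72 hours for primaries and 48 for secondaries at 4 °C, then clear and mount.
4. Set the positive threshold using an untreated animal, because vector can reach the opposite ear.
5. Count reporter-positive and total cells of both types in each turn, treating each animal as one replicate. Report densities too, since cell loss can inflate percentages.

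Practise on a spare ear first, since poor orientation is the easiest way to lose the apex.

Mid-modiolar cryosections show all turns together and leave spare slides, but catch few hair cells. If neuron counts suffice, cryoprotect in 15% then 30% sucrose, freeze in OCT, and count three to five nonadjacent 12 to 16 µm sections on charged slides. Light-sheet imaging is better for whole-ganglion counts or a continuous tonotopic map, though I would only pay for it on this deadline if the facility already has a working cochlear protocol.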